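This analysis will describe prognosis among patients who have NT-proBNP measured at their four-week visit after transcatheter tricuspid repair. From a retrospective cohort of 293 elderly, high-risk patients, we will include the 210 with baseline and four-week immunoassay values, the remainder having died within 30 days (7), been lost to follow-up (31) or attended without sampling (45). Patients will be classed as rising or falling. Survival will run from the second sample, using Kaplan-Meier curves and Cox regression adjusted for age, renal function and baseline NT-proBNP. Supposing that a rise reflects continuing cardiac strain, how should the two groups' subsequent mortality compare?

Patients whose NT-proBNP rises should have higher subsequent mortality than those whose level falls. We expect their Kaplan-Meier curve to lie lower, with an adjusted hazard ratio above one for rising versus falling. Continuing wall stress drives peptide release and also marks the persistent heart failure from which these patients often die. Adjustment for baseline level, age and renal function makes this a comparison between patients with similar starting values and similar background risk on those measures.

The 83 patients without paired values may have been sicker or healthier than those included, which would matter if we were estimating prognosis for everyone undergoing repair. Our question, however, concerns patients who are measured at four weeks, and the 210 are that population. Both groups had to survive, attend and be sampled, and starting the clock at the second sample gives neither any guaranteed survival time.

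We will therefore read excess mortality in the rising group as evidence that a rise identifies poorer prognosis among retested patients, reporting the hazard ratio with its 95% confidence interval.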